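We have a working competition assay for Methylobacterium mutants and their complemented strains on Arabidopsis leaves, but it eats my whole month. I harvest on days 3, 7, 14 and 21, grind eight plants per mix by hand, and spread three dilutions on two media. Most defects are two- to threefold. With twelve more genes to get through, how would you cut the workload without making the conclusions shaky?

Cut time points and plating, but keep eight plants per mix, because twofold effects need the replication.

1. For screening, harvest once, on the earliest day your existing defects are clear, and always plate the inoculum.
2. Homogenize in a bead mill, checking recovery once against hand grinding.
3. Run 10 µL dilution tracks on both media, or spread just your usual countable dilution. Aim for about 100 colonies per medium, pooling replicate tracks.
4. Screen four mutants per batch alongside a wild type against wild type control.
5. Complement only the hits, testing mutant and complement together in two further independent runs. Plasmid rescue in leaves can lag behind the defect, so harvest these well into the population plateau, provided the defect persists. Methylobacterium may not show this lag, so go earlier if your existing time courses show early rescue.

A single harvest saves three quarters of the grinding but can miss transient or late defects, so add a second for genes where you expect those.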